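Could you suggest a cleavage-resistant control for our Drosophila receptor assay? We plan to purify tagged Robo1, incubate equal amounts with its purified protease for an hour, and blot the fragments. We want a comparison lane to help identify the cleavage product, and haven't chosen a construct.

The standard choice replaces the fibronectin domains with Frazzled's. A change that big can mislead if the readout also depends on supporting machinery that it disturbs. Deleting Legionella's adaptor IcmS, for instance, also destabilises the secretion apparatus, so unrelated cargo appears to need the adaptor. Similarly, Robo3 given this swap in cultured cells loses detectable binding to RPTP69d, which raises its surface level, and isn't even protected from cleavage. That receptor needs its own mapping and partner checks.

Your tube has no trafficking or partner regulation to lose, and it holds Robo1, for which the design works. Use the established chimera, with Frazzled's first fibronectin type III domains, and run it beside an equal amount of wild type.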